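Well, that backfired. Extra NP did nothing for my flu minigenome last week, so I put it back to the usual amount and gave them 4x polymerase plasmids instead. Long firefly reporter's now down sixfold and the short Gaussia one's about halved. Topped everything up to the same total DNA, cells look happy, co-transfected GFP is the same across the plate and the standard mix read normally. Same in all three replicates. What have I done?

Most likely you've made NP limiting, so raise it along with the polymerase. It was sufficient at the usual polymerase level, which is why adding more did nothing, but four times the polymerase may start more RNA copies than the NP can coat. Long templates need more NP, which fits firefly falling further than Gaussia, though that mechanism isn't proven. Your controls argue against toxicity or poor transfection.

The other candidates are that the extra plasmids compete with NP for expression, which an unchanged GFP makes less likely, or that one subunit is now in excess and tying up its partners or host factors.

To sort it out:

1. Cross 1x, 2x and 4x polymerase with 1x, 2x and 4x NP, keeping reporters and total DNA constant. If NP is short, raising both should restore firefly, perhaps above baseline, with less change in Gaussia.
2. Run each reporter alone too, since the short one can suppress the long one. Judge rescue by raw firefly in wells with both. A ratio normalised to the single-reporter wells can improve just because firefly alone has fallen.
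3. Blot spare wells for NP. A fall at 4x polymerase points to competition for expression, while steady NP with a rescue points to increased demand.
4. If NP doesn't rescue it, raise PB1, PB2 and PA one at a time to see whether one is responsible.

If you just want a working assay, go back to the standard mix, or start from about 1:1:1:2 for PB1, PB2, PA and NP and scale them together. Include a half dose of polymerase too, as you may already be on the plateau.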